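Anesthetizing an animal just for dosing can erase the behavior you plan to measure after it wakes. In male rats, activating spinal astrocytes through a Gq-DREADD with clozapine-N-oxide (CNO) causes mechanical hypersensitivity that resolves by about two days. The same dose given to animals lying untouched under deep isoflurane, continued for only 10–15 minutes afterward, leaves mechanical thresholds unchanged, even though the animals are fully awake at testing. You could wrongly conclude that the astrocytes do nothing. Be alert whenever a protocol activates glia under anesthesia, for an injection or imaging, and measures sensitivity later.

Input from touch fibers during astrocyte activation sets the direction of the synaptic effect. Under anesthesia, CNO alone weakens pain-carrying C-fiber synapses for hours, while CNO paired with electrical stimulation of low-threshold (Aβ) nerve fibers strengthens them. Anesthetized dosing therefore likely fails because it removes normal touch and movement during activation, although deep isoflurane could instead blunt the signaling directly.

1. To obtain hypersensitivity, give CNO (3 mg/kg intraperitoneally) to awake animals and let them move freely. Anesthetizing all groups equally does not bring back the lost effect.
2. Give CNO to control-vector animals too. Measure mechanical thresholds, because heat thresholds do not change even with awake dosing. Testing at about 1.5, 4.5, 24 and 48 hours is a workable schedule.
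3. To obtain synaptic strengthening in anesthetized recordings, pair intravenous CNO (3 mg/kg) with sciatic stimulation at 50 Hz for five minutes, using 0.1 ms pulses. Use Aβ-fiber intensity, for which 100 mV is a starting point to calibrate in your preparation. This stimulation alone leaves synaptic strength unchanged.
4. If your behavioral protocol needs anesthesia at dosing, or has already given a null result, run a small pilot. Dose DREADD and control-vector animals either awake or under your anesthetic protocol, and compare von Frey changes from baseline at about 1.5 and 4.5 hours.

The two-way effect is established only in males, and the synaptic weakening is absent in spinal slices from females. Other anesthetics, lighter or shorter anesthesia, handling during anesthesia, spinal drug delivery, other species and other ways of activating astrocytes may or may not behave the same way, so run the pilot before trusting them. Dose awake whenever you can, and keep anesthetized dosing for behavioral work only if your pilot shows that the effect survives it.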